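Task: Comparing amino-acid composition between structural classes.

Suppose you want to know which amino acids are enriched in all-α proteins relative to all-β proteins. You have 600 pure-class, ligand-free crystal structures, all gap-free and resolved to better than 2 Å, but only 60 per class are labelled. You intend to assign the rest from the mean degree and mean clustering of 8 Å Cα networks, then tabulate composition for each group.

Symptom: The labelled classes overlap, and the composition differences between assigned groups may look weak.

Cause: The cutoff is too long. At 7.0–8.5 Å these averages overlap between classes, and the resulting misassignments contaminate both composition tables.

Remedy: Change the cutoff before replacing the measures.

1. Relink Cα atoms under 5.5 Å apart, including chain neighbours.
2. Calculate k = 2E/N for E links and N residues. Calculate C as the residue average of 2t/[d(d−1)], where d is degree and t counts links among a residue's neighbours.
3. Fit a logistic regression on k and C using the labelled proteins.
4. Repeat at 5.0, 5.25, 5.75, 6.0, 7.0 and 8.5 Å, scoring all seven cutoffs on held-out families. Keep the fine steps, because separation appears below about 6 Å and collapses by 5.0 Å.

Expect roughly nine correct assignments in ten, or better, near 5.5 Å. If accuracy stays high around the best cutoff, record that window, assign the remaining proteins there, and then tabulate composition.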